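Large dark clumps can appear in a culture well after viruses burst some of its bacteria, even when the strain cannot make biofilm matrix. Software that accepts every dark object records them as biofilm and hides the strain's defect. A matrix stain tests what they really are.

Pollen counters meet something similar. Some varieties carry small stained blobs, probably expelled cytoplasm, which pass for extra living grains and raise the viability score on slide after slide. Both programs accept whatever has the right look, and both err most in the samples richest in imitations.

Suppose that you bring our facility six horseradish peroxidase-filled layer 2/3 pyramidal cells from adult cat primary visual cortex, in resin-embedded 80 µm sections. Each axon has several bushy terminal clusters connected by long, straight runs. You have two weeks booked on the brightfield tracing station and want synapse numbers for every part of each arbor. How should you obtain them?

Brightfield shows where an axon widens without showing why, so your count is also open to imitations. Your counterpart of the clumps and blobs is a swelling that contains mitochondria but no vesicles. These make up nearly half of the swellings on the straight runs, whereas almost every cluster swelling is synaptic. Counting one synapse apiece would overstate output along the runs about 1.8-fold.

Size filters can remove bacterial clumps and pollen blobs, but we have no validated size cutoff for synapses. We advise correcting by location instead.

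Tag each stretch as cluster or linking segment while tracing, and record swelling sizes and your inclusion threshold. Multiply cluster counts by 1 and linking counts by 0.55. Since that factor comes from limited material, repeat the calculation at 0.4 and 0.7, and check it by serial electron microscopy if you can. For 120 linking swellings, report about 66 synapses, with a range of at least 48 to 84.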